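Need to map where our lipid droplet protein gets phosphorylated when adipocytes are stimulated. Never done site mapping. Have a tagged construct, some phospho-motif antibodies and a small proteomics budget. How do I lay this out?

I would use the motif antibodies to find good conditions, spend the budget on one mass spectrometry comparison of basal and stimulated protein, and confirm the sites by mutation. Talk to the facility first, and check PhosphoSitePlus for known sites.

For the pilot, express the construct in differentiated adipocytes, usually by lentivirus or electroporation, and check that it reaches droplets. Assuming a lipolytic stimulus, serum-starve for 2 to 3 hours and give 1 to 10 µM isoproterenol for 0, 5, 15 and 30 minutes. Immunoprecipitate and probe with the PKA-substrate antibody, using phospho-HSL in the lysate as a positive control. For insulin, use 100 nM, the Akt-substrate antibody and phospho-Akt. If the antibodies show nothing, try a Phos-tag gel, since they miss many sites.

Droplet proteins are easily discarded with the fat cake, so check each fraction once. Lyse in 1% SDS with protease and phosphatase inhibitors, heat, spin, and collect the liquid beneath the fat. Dilute tenfold in Triton buffer for the pulldown, provided your tag tolerates denaturation. Otherwise, use RIPA with sonication.

Scale up to roughly two to four 15 cm dishes per condition, aiming for a Coomassie-visible band, and submit gel slices. Three replicates per condition are ideal, but one pair is enough to nominate candidates. Ask for a trypsin digest, label-free quantification normalized to your protein, sequence coverage and site localization probabilities, trusting those above about 0.75. Enrichment is often unnecessary with a purified protein. If likely sites fall in coverage gaps, add chymotrypsin or Glu-C, because an undetected site may still be phosphorylated.

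Finally, mutate the best induced sites to alanine, singly and together, and look for loss of the stimulated signal at matched expression and localization. Akt-substrate and PKA-substrate antibodies overlap and tolerate partial motifs, so any induced site with basic residues just upstream may contribute. If there are several, expect single mutants to keep the band, and combine substitutions until induction reaches background. If you can't purify enough, map in forskolin-treated HEK293 cells and validate in adipocytes. With only two or three candidate sites, counting partial motifs, going straight to mutants is cheaper.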